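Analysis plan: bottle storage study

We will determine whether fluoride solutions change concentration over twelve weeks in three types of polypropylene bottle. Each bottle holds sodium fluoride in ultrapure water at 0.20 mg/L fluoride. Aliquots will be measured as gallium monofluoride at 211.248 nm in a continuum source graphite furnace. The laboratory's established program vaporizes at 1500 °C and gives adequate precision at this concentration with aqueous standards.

A vaporization temperature of 1500 °C would deserve reconsideration if the samples contained calcium or phosphate. Heating beyond about 1300 °C lets calcium depress the GaF signal, probably by capturing fluorine as CaF, and intensifies an overlapping spectrum from phosphate. Samples then behave differently from clean standards.

These bottles contain only sodium fluoride and water, so neither interferent is present. Any sensitivity lost at the higher temperature is lost equally by samples and standards. We will therefore keep the established program and use ordinary external calibration.

On each measurement day, we will prepare fresh sodium fluoride standards up to 0.4 mg/L and confirm linearity. Concentration will be calculated as blank-corrected integrated absorbance divided by the calibration slope. Repeated blanks will track reagent fluorine and carryover, and an independently prepared check solution will track drift. Bottles will be read in random order with replicate injections. For each bottle type, we will report the mean change from the starting concentration with its confidence interval, treating the bottle as the experimental unit.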